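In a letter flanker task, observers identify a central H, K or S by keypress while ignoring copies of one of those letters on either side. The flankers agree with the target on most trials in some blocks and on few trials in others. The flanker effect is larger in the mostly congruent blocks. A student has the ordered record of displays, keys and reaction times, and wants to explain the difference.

**1. Most people would first adjust for previous-trial congruency. What does that overlook?**
A flanker letter retrieves the response made when it last flanked, often several trials earlier. Mostly congruent blocks concentrate helpful retrievals on congruent trials.

**2. What should the student add?**
Before exclusions, she should find that occurrence within observer and block, score whether its response is needed now (+0.5) or not (−0.5), and enter this alongside `congruency * block_type` in a multilevel model.

**3. Will the interaction disappear?**
It can, making retrieval a sufficient explanation. Evidence is mixed, so check its estimate and confidence interval before and after.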